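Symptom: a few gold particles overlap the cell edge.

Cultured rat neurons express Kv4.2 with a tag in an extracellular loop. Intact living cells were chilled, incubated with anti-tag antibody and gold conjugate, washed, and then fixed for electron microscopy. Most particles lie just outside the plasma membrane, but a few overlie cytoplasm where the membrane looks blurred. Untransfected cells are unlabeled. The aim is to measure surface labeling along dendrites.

Antibodies applied to chilled, intact cells bind what is exposed outside. The labeled side needs separate validation when antibodies meet already fixed tissue: in rodent brain, K57/1 then labels the cytoplasmic side despite its extracellular Kv4.2 immunogen. Here, binding and washing finished before fixation, so the reagents had no access to the inner surface.

Read the gold as ordinary extracellular labeling. Oblique sectioning blurs membranes and can project outside particles over cytoplasm. Exclude those stretches, count outer particles along sharply resolved membrane, and divide by the length examined.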